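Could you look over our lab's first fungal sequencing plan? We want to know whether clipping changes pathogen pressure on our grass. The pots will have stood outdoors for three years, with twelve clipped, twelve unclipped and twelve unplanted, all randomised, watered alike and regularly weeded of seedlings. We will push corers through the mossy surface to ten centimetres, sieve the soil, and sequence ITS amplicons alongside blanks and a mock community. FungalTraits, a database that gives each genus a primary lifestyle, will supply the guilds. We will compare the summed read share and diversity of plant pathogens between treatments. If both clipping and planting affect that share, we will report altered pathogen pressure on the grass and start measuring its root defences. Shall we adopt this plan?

I need to know whether a change in pathogen reads would really concern the grass. Randomisation and equal watering deal with position and water supply, while weeding removes stray seedlings as alternative hosts. Blanks and the mock community should expose contamination and gross amplification bias. Clipping may change soil moisture and root inputs, but those are legitimate routes to an effect on grass pathogens.

The surface is mossy, though, and weeding seedlings leaves moss behind. Clipping lets more light reach it and reduces litter, while unplanted pots have no canopy at all. Over three years, I would expect moss cover to diverge between treatments. The corer then carries that moss into the sample, and sieving will not remove all its fragments or their fungi.

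Could those fungi enter my pathogen total? As far as I know, mosses host many fungi from genera labelled as plant pathogens, including species that live harmlessly or on dead tissue. A genus-level lifestyle does not identify the host. Moss fungi with other labels could also lower the pathogen share simply by enlarging the denominator. Both share and diversity could therefore move with no change in what attacks the grass.

I might hope that requiring a planting effect protects against this, but planting changes the shade over the moss too. Both comparisons could come out positive for the same unintended reason. The unplanted pots are not free of plants, so they cannot establish that the signal belongs to the grass. I cannot say that moss will dominate a ten-centimetre core, but living surface tissue can contribute disproportionate fungal DNA, and the risk seems substantial.

I would not adopt the plan as written. I would keep the pots, but slice off the moss and the soil immediately beneath it at a fixed depth before sieving, and sequence washed grass roots from the planted pots alongside the remaining soil. I would start the defence work only if clipping shifts plausible grass pathogens in those roots, and would report a soil-only difference as a change in fungal community composition.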